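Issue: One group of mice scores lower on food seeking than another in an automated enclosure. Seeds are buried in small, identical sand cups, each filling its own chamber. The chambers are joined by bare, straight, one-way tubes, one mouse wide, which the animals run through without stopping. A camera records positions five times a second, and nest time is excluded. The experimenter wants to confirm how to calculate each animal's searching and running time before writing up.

The first thing most people try is a two-state hidden Markov model fitted to all the mice together, and in this apparatus that is the right choice.

It can mislead in open arenas, where an animal may circle widely around food as well as search closely within it. The wide circling can be scored as transit, making a broad searcher appear to search less. In that setting, compare a pooled fit containing focused search, broad search and transit before interpreting group differences.

Here the cups fill their chambers and the tubes permit only straight runs. A mouse has nowhere to search on a larger scale, so this error cannot explain the lower scores.

Proceed with gamma step lengths and wrapped Cauchy turns of mean zero, choosing the best fit from roughly 25 starts. Overlay the decoded states on the enclosure plan to catch tracking faults. Sum the time in each state for each mouse, and compare the groups with the mouse as the unit. Review some footage before equating search with feeding, since grooming in a cup also produces short steps.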